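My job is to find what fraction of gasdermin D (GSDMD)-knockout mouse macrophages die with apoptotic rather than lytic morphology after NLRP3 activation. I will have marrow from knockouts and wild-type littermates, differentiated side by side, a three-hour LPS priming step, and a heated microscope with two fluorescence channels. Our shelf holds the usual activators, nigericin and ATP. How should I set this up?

Most people would worry first about genetic background, but littermates take care of that. What bothers me more is that I will infer a pathway from an appearance, after adding something that disturbs the whole cell. Whatever produces a signal can be altered independently of the thing it reports. Fluorescent silica particles, for instance, can dim sharply under a polymer coating, possibly because it acidifies the dye's surroundings, so that there seem to be fewer particles.

My signal is shape, which depends on water balance, and nigericin carries ions across membranes. If it swells apoptotic cells, I will report lysis that the inflammasome never caused.

Reasoning alone won't pick the trigger, since ATP moves ions too. The particular fact is that nigericin can make these knockouts look necrotic despite active apoptotic caspases, probably osmotically, whereas ATP lets them shrink and fragment. Not every lab sees this, so I'll check both once.

For the main run I'll use 5 mM ATP, with an NLRP3-inhibited well to reveal ATP's own blebbing. A caspase-3/7 reporter and 0.1 µg/mL propidium iodide will go in two hours early. Because pyroptosis also lights the reporter, I'll image every few minutes and call a shrinking cell apoptotic only when its reporter leads propidium iodide by more than in wild type.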